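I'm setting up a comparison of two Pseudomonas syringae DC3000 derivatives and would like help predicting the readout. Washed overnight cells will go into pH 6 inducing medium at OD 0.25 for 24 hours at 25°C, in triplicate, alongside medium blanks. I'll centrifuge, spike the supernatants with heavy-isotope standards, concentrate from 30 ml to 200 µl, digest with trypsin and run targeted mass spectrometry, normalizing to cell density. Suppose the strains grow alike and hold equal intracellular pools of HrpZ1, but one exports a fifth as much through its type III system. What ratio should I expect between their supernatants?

Expect about 5:1, with the weaker exporter's supernatant containing roughly 20% as much HrpZ1 per unit of cell density.

Washing removes protein carried over from the overnight cultures, so you are measuring what accumulates during the 24 hours. With matched growth and equal intracellular pools, that mainly reflects export. The light-to-heavy signal is proportional to the amount of HrpZ1 peptide, and proportional losses during identical processing cancel when you divide one strain by the other.

The thing that could pull the ratio towards one is HrpZ1 released by lysed cells, which would add the same amount to both supernatants and would not appear in medium blanks. It would have to be substantial to change the picture, though. As a rough illustration, if the strains export 100 and 20 units and lysis adds 2 to each, you measure 4.6:1. To bring that down to 3:1, lysis would have to supply as much as the weaker strain exports. HrpZ1 is one of the most abundantly secreted type III substrates in DC3000, and pH 6 inducing medium at 25°C is a mild condition that favours its export, so leakage should be a small share of the total.

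Calculate the light-to-heavy ratio for each replicate, divide by culture density and compare the strain means. You should see close to a fivefold difference, or about 2.3 on a log2 scale.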